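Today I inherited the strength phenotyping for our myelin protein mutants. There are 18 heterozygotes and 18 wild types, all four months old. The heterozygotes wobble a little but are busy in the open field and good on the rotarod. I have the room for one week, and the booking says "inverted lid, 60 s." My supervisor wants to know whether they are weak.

Being lively on the floor doesn't mean they will move upside down. They could park on the lid, hook their hind feet, wind their tails around a bar and tie with wild types despite considerable weakness. The rotarod doesn't clear them either.

With no time for a pilot, I'll run two tests. On the lid, I'll film feet and tails and score movement time, hooking and wrapping alongside latency.

Then I'll make them lift their hindquarters and travel. I need a 3 mm metal rod spanning about 90 cm between posts, with padding roughly 60 cm below. Each mouse grasps it and gets up to 60 seconds, three times. I'll log falls, hind feet raised and travel, crediting arrival at a post as success.

Wild types may improve after their first attempt, so each trial gets its own Welch's test, or a censored analysis if many succeed.

This has support from only one line. I'll check that wild types master the rod and that the videos match the times. Any deficit could involve coordination and trunk control too.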